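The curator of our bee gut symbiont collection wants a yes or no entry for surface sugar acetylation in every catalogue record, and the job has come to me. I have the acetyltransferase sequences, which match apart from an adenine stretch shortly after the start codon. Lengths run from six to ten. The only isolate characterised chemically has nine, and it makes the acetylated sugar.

I can enter yes for nine and no for the frameshifted seven, eight and ten. What about six? It reads through, but the protein is one lysine short, and an intact frame does not guarantee activity. A single-codon change can disable an enzyme, though how often is unknown.

I will leave those entries blank, noting "in frame, untested" separately. Filling them requires acetylation assays on several independent six-base isolates, with active and frameshifted controls, lengths reconfirmed and the acceptor sugar present. Consistent product will mean yes, and consistent absence will mean no.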